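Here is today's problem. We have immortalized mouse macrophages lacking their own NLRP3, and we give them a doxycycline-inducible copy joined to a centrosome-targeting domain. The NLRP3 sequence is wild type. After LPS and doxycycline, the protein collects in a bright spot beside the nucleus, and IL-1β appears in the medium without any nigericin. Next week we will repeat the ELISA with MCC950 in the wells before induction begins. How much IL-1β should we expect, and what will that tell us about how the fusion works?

Expect about as much as with vehicle, even at 10 µM. Many of you will have said almost none, since the binding site is intact and the drug arrives first. But MCC950 works by holding the NACHT domain closed, and forced clustering seems to loosen that closed state. Early dosing does not help, because the tag gathers the protein anyway.

So begin by classifying your construct. Image it, and measure IL-1β after priming and induction, with and without nigericin. A membrane-tethered fusion that waits for a trigger should stay sensitive. Ours forms puncta and fires unprompted, and that combination is your warning. Spontaneous activity alone is not enough, since the disease mutant R258W is sensitive.

Next, beside MCC950 at 0.1–10 µM, titrate drugs that work differently. Use the covalent inhibitors oridonin at 0.5–2.5 µM and RRx-001 at 0.1–0.5 µM, the reported ATP-site inhibitor CY-09 at 1.5–6 µM, and the deubiquitinase inhibitor G5 at 0.3–1.25 µM. Add them 30 minutes before LPS and doxycycline, harvest about 11 hours later, and calculate 100 × treated/vehicle within each construct. Expect those four curves to fall.

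You also need three controls. Show that your MCC950 inhibits nigericin-stimulated wild type and R258W, which shares our trigger-free schedule. Run the drugs on a trimerized pyrin domain, which recruits ASC without a NACHT domain, and trust only doses that spare it. Finally, disable ATP binding in the fusion with a Walker A mutation.

If the fusion ignores MCC950 but yields to the other drugs and needs ATP binding, it still signals through NACHT. If it ignores them all and needs no ATP binding, suspect that the tag merely gathers pyrin domains.

Remember that this rests on a few engineered fusions in mouse cells, and that the loosening is inferred from drug responses. Human or endogenous NLRP3 would need its own test.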